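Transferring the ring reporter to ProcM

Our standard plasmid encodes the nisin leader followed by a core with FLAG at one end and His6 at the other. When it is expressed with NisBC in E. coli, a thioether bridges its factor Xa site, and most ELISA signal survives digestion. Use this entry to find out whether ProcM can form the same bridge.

The usual transfer changes only leader and enzyme, overlooking that tags are substrate too. FLAG can prevent cyclization by ProcM even where NisBC accepts it.

1. Exchange FLAG for HA along with the leader, because this less charged tag can rescue modification.
2. Test both tag versions together, because the evidence for this preference is thin.
3. Compare percent resistance (100 × digested / mock-digested signal) with enzyme-free controls. If only HA exceeds background, the enzyme works and the tag was the obstacle.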